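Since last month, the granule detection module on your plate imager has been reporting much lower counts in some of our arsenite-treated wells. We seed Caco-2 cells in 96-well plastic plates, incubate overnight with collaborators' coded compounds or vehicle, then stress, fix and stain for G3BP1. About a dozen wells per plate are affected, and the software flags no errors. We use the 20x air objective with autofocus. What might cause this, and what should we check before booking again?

My first suspicion is that those wells are out of focus, which erases small granules while leaving nuclei countable, so the software reports no error. Real suppression by the compounds is the other main possibility. Open the saved images from affected and normal wells, and map the low counts against both position and compound code. Your collaborators can tell you whether the compounds or layout changed last month without unblinding you.

If the nuclei look soft too, suspect focus. Plastic plates can bow, a new plate type or lot can shift the bottom height, and Caco-2 cells form domes above the focal plane. Check the plate definition, wipe the underside and refocus a few wells manually. If granules appear, reset the offset or acquire five to seven planes about 2 µm apart. Subconfluent cells in flat, thin-bottomed imaging plates are the fallback.

If the images are sharp, G3BP1 is diffuse and the effect follows particular compounds, you may have real hits. Retest them in new positions with a dose series and a second marker such as eIF3b. Check cell numbers and puromycin incorporation without arsenite too, since toxic compounds and elongation inhibitors also reduce granule counts. Overnight inhibition of splicing or transcription can shrink or nearly abolish granules as well, probably by depleting cytoplasmic mRNA. To see whether that applies in Caco-2, use oligo(dT) FISH to look for loss of cytoplasmic signal, and ethynyluridine labelling to check transcription.

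If granules are visible but uncounted, inspect the detection overlay. Fluorescent compounds, precipitates or crowded cells can upset thresholds and segmentation. Ask whether the software or saved protocol changed last month, and reanalyse an older, good plate with today's settings. Report granules per cell, so that cell loss doesn't masquerade as inhibition.

If sharp images lack granules along one row or at fixed positions, suspect arsenite delivery, or antibody delivery if the staining is faint. Twelve wells is exactly one row, so check the multichannel pipette and washer for a bad channel.

Before booking a full run, ask for a short slot to reimage an affected plate. On the next one, scatter vehicle plus arsenite controls across the plate and randomise the compound positions.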